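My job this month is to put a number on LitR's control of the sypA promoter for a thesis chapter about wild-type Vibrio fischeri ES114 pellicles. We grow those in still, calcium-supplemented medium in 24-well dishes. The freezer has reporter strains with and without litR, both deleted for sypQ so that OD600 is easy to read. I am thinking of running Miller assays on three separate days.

A quick run would credit wild-type cells with roughly twofold repression, although the rise nearly disappears when sypQ is intact. Sharing the deletion does not cancel it.

I will grow the intact pair alongside in the same dishes and compare the two mutant-to-control ratios. If they disagree, both go in the chapter, because sticky cultures might be misread. Then I will try collecting everything, film and wall growth included, lysing mechanically and normalising to protein. Once recovery, lysis and normalisation check out, the intact ratio becomes my number.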